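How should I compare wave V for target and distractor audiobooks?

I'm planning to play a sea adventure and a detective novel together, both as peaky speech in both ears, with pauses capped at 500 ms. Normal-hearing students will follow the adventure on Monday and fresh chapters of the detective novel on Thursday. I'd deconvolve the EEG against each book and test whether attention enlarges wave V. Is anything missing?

Best answer: Before deconvolving, zero the EEG wherever either book's own track is silent for over 490 ms. Keep the timing, and use that one masked recording for both books. Pauses this brief still trigger attention-dependent cortical activity, which deconvolution smears into a slow offset across zero lag that can mimic a changed wave V.

Also drop the fresh chapters. Different material can give unequal responses without any attention task, even from one reader. Replay Monday's chapters on Thursday with the target swapped, and counterbalance which book people follow first.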